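If a new vaccine elicits weaker antibodies than those stored from an older vaccine, you might call it inferior. But separate cohorts of rabbits can differ that way after the very same vaccine. Nobody knows why, and the scatter within either cohort gives no warning.

Or watch motor proteins tug a trapped bead along a filament. Every tug may go one way, probably because the same few motors stay in contact. Release the bead and set it down again, and opposing motors may take over. In both cases, more observations under the original conditions miss what a fresh start reveals.

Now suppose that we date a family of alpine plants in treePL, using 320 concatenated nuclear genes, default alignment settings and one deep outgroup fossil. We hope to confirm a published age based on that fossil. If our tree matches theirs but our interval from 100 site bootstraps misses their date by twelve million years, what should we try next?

Ask what those replicates have in common. They share an assembly, an alignment and a sample list, and what never varies cannot widen an interval. Each team's matrix is one cohort, or one landing of the bead. A thousand bootstraps, or resampling genes, would just collect more tugs, and could wrongly persuade us that somebody had blundered.

A gap that large can come from sequence processing alone, even when the trees agree. So go back to the reads. Reproduce the published pipeline, set a codon-aware alignment beside a nucleotide one, and filter each at 15%, 50% and 80% of genes per sample. Keep the fossil fixed while redoing branch lengths, smoothing and dating. Where ages separate, change one step at a time to find the source. That may not reveal which age is true, so report the range across all defensible versions.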